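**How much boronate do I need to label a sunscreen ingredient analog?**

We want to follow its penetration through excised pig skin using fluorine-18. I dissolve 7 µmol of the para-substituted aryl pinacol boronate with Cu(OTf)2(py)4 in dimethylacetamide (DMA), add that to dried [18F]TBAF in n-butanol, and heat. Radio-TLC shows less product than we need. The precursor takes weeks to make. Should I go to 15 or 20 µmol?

**Best answer:** Stir your fluoride with the copper complex for five minutes at room temperature before it sees any boronate. At a loading like yours, that alone can raise conversion about twofold. Your combined stock solution rules this step out, so increasing the charge now could convince you that you need much more precursor than you do.

Make up two vials, one holding your 7 µmol of boronate in 300 µL DMA and the other holding one equivalent of copper complex (about 4.9 mg) in 100 µL DMA. Go easy on base when drying the fluoride, using 0.75 µmol tetrabutylammonium bicarbonate, and dissolve the residue in 200 µL n-butanol. Add the copper vial and do the five-minute stir. Now add the boronate vial and stir for 10–15 minutes at 110 °C. Let it cool and quench with 1 mL water.

Stay near one volume of butanol to two of DMA, as cutting the alcohol hurts conversion. Extra copper buys little and gives you more to remove.

The suggested explanation is that a preformed copper–fluoride species transmetalates more easily, but this has not been proved. The evidence covers just one substrate, and five minutes is simply a workable time. Run yours a few times each way to see what you gain.

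After that, keep the stir and step boronate and copper down together for as long as you clear your target. Pick the heating time t, in minutes, with the highest conversion × 2^(−t/109.7), which accounts for decay.

Finally, co-inject the nonradioactive reference on HPLC to confirm the product. Inject authentic protodeboronated arene too, because it can elute close enough to end up in your collected fraction.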